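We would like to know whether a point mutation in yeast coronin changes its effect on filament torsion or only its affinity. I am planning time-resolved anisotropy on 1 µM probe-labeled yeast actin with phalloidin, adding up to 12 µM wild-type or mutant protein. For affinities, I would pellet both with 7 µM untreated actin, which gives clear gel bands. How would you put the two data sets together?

Run the pelleting assay for both proteins on the same 1 µM labeled, phalloidin-bound actin you use for anisotropy, and combine those data instead. Keep the buffer and temperature the same, and go all the way to 12 µM coronin. Scale up to 200 µl per tube so the bands stay readable.

From each pellet, determine bound coronin per actin protomer, then plot anisotropy against that value. If the proteins fall on one curve, differences in binding account for their behavior. If they separate at equal occupancy, the mutation changes what a bound molecule does.

Constants from 7 µM actin could blur exactly this distinction. For one fragment of human cardiac myosin-binding protein C on rabbit actin, a similar extrapolation overstates occupancy about twofold, making each molecule look half as effective. A related fragment extrapolates well over its active range, so agreement for your wild type would not clear your mutant. Whether coronin is affected remains open, and overlaying predicted and measured binding will show you. Base your verdict on the measured values.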